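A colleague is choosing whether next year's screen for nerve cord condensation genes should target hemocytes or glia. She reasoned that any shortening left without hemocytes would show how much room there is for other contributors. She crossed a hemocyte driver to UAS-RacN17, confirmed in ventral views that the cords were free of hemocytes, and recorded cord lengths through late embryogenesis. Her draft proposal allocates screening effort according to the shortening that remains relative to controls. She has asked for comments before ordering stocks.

The allocation should wait for a measurement in embryos that lack hemocytes. RacN17 leaves them alive in the head, where they keep depositing collagen IV. The gut herniates, the cord deforms, and shortening nearly stops, whereas embryos without hemocytes retain more of it. Her design would therefore credit hemocytes with too much and could wrongly discourage the glial screen. I recommend the following revision.

1. Eliminate the cells with a serpent allele that prevents their formation. An early hemocyte driver with UAS-hid may also serve, but must be validated. Include a cord marker that does not rely on GAL4 and a marked homolog for recognizing control siblings.

2. Stain a parallel collection at stages 13–14 and at a later stage, counting hemocytes everywhere. Her ventral views could miss a crowded head. If feasible, confirm that collagen IV is low on the cord and has not built up anteriorly. Survivors call for stronger expression or a statement that depletion was partial and dependence probably underestimated.

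3. Score herniated guts and kinked or severed cords from the first frame to the last. Give their frequencies and treat those embryos separately, because injury affects their lengths.

4. Record length and tail position every few minutes from stage 15. Compare matched ages across the roughly three-hour rapid phase and nine-hour slow phase.

5. Compute S = (initial length − final length)/initial length. The share lost without hemocytes is 1 − S(depleted)/S(control), and the remainder is the figure her proposal needs.

That share includes functions such as corpse clearance as well as collagen supply. The evidence that trapping exaggerates it rests on few embryos, and collagen may not explain all the extra harm. She cannot correct the old values numerically, but she can compare them with the new ones to see the bias in her own stocks.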